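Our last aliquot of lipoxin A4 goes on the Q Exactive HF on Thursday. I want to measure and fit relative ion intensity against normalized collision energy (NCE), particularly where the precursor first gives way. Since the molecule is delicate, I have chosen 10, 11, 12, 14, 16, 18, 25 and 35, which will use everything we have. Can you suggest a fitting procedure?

Your schedule may yield only three distinct spectra, too few for the four-parameter curve below. HF breakdown curves for mediators often stay level until around NCE 18, and being delicate does not exempt a molecule.

The edge is not known for every mediator, so begin with repeated scans at 10, 18 and 20. Agreement between 10 and 18 means you can skip everything between them. Disagreement justifies lower points, while agreement across all three sends you higher. If change begins near 18, spend the remainder on 22, 24, 27, 32 and 40.

Using a 5 ppm tolerance, express each ion as a fraction of its scan total. From the edge upward, fit

I(E) = s / [(E+δ)σ√(2π)] × exp(−[ln(E+δ)−μ]² / (2σ²)),

where E is NCE and both σ and E+δ stay positive. Start bounded Levenberg-Marquardt fits from a grid of s, δ, μ and σ, choose the lowest Akaike information criterion, and examine residuals at both extremes.

Quote predictions only above the edge. If a fragment already beats the precursor on the plateau, call that crossover unresolved.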